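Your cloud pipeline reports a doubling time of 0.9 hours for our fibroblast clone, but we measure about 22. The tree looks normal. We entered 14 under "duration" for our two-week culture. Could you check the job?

I can't access the job from here, but this looks like a units mismatch, with your 14 read as hours instead of days. Multiplying 0.9 by 24 gives 21.6 hours, almost exactly what you measure. The tree would still look normal, because the mistake shrinks every branch by the same factor.

Check the units on the duration field and, if it expects hours, rerun with 336. Make sure any editing rates or growth priors you entered are also per hour. You should get a doubling time near 22 hours.

If the field does expect days, the output is probably 0.9 days mislabelled as hours. In that case, keep 14 and send support the job ID and both numbers so they can correct it.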